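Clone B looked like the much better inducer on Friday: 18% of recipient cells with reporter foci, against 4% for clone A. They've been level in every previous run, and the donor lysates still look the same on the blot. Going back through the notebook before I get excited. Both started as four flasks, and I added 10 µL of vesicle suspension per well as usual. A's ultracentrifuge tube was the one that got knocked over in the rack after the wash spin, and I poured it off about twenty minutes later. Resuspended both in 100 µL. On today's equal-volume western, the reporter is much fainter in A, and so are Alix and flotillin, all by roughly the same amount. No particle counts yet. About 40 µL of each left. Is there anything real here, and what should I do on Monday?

Probably nothing real: the likeliest explanation is that I lost much of A's pellet. It sat in supernatant for twenty minutes after being knocked, then I poured it off. Reporter, Alix and flotillin all falling together points to fewer vesicles with the same cargo, so 10 µL of A was simply a smaller dose. The matching lysates and earlier runs agree.

On Monday I'll quantify the western from an unsaturated exposure. A four- to fivefold deficit would fit 18% against 4%, though the response needn't be linear. Then I'll count particles on about 2 µL of each, diluted in filtered PBS, or use Alix and flotillin for matching if the counter isn't free.

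The quickest test is to dilute B to match A and run 10 µL of each in triplicate, alongside neat B and a buffer control. That takes 30 µL of A. If diluted B drops to about 4%, dose explains it.

I'll also start four fresh flasks of each, and this time mark the pellet position, take off the supernatant straight away and count donor cells at harvest. If A really secretes less, its yield per cell will be low again. B is only a better inducer if it wins at matched particle doses across independent preps. Friday's run gets flagged as suspected pellet loss.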